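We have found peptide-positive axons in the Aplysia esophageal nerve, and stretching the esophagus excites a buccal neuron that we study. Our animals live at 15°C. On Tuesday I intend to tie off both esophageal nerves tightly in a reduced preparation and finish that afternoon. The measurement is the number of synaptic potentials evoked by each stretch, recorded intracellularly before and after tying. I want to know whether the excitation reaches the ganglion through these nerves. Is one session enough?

Yes, one session is enough. Tied nerves need about three days in the animal when the aim is to locate cell bodies from peptide staining. That reading depends on the disconnected segment fading, probably through slow degeneration. You are measuring synaptic potentials, and a knot that crushes the axons stops impulses from crossing at once, however much peptide remains inside them.

Proceed with the ordinary before-and-after design. Record responses to several identical stretches, spaced widely enough that the response stays stable. Place loose silk loops around the nerves and repeat the stretches to control for handling. Then tighten the loops, let any injury discharge settle, and deliver the same series again.

Check that resting potential and input resistance have held steady, and stimulate another input to show that the neuron can still respond. If the stretch response disappears in a healthy cell, it depends on these nerves. If it persists, look for an incomplete block or another route. Neither outcome establishes that the peptide itself carries the signal.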